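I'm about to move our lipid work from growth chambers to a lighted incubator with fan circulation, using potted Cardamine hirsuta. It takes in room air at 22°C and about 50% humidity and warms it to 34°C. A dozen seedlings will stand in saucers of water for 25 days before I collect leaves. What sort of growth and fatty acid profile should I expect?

Notice that your air gains heat with no deliberate addition of moisture. Whenever that happens, relative humidity drops and evaporation accelerates, which is how a clothes dryer works.

Your incoming air will fall to about 25% humidity, a vapor pressure deficit near 4 kPa, although the saucers will add some vapor. I suspect that the leaves will lose more than the roots can replace. You may get stunted plants, wrongly conclude that Cardamine can't grow at 34°C, and attribute lipid changes to temperature that partly reflect dehydration.

I can't be certain for this species. Potted Arabidopsis, however, needs at least 80% humidity for weeks above about 32°C, probably for this reason, and then grows even at 36°C. Watering alone doesn't protect it. Borrow that rough threshold for a pilot: keep some pots open and others under vented covers holding 80% or more. Log both groups, and make sure that both really are at 34°C, since covers can trap heat. If the covered plants make more leaves, use those conditions for all 25 days before interpreting any profile.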